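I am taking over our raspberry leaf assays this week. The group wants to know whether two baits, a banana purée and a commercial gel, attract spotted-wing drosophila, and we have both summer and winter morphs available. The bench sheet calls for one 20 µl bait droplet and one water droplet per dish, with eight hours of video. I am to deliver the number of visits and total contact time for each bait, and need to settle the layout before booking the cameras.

These counts arise whenever a wandering fly meets something on the leaf, investigates it and perhaps stays. Food can cause that, but so can a moist object with no nutritional value. Plain agar may get several times the visits of water, with an even larger gap in contact time. My water drops could be gone within ninety minutes, so both baits could win without having attractive ingredients. Scoring only the early footage may not fix this, because the gap can appear before drying.

The essential change is to put each bait directly opposite agar. I will run purée against agar, gel against agar, agar against water and purée against gel, separately for each morph. If the purée dries quickly, I will add purée against water, since agar would outlast it.

First I need a pilot without flies. I will heat agar in water, leaving out sugar, dye and preservative, and try concentrations of 1–2%. That range is not validated, so I will choose whatever stays raised and bait-sized for eight hours. I will pipette 20 µl warm, avoid scalding the leaf and let it set.

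Each dish gets two droplets on opposite leaflets, randomly assigned, and separate drinking water. I will record drying times and keep watching those spots, as residue is still edible.

Dishes are the replicates. I will use paired tests for visits, model contact time separately as arrestment, and give bait-to-agar ratios with confidence intervals. Then I will repeat this for the period before drying. Agar's tally depends on its neighbour, so I must neither pool blanks nor chain ratios across pairings.

If agar beats water and a bait fails to beat agar, I have not shown extra attraction, though I have not shown equivalence either. Support for this approach comes from one laboratory strain, and my agar-against-water dishes will check it in ours. Field performance remains a separate question.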